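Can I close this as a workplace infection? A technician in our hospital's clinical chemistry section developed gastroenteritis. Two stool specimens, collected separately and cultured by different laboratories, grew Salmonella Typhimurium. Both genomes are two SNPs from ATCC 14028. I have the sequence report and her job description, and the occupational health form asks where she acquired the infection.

Enter "source unresolved" for now. The independent cultures support a real infection, but two SNPs cannot tell you where she caught it. This lineage lives in livestock, produce and rivers as well as laboratory freezers. Stocks commonly differ from each other by a few SNPs, and field isolates can match them exactly.

First find out whether your hospital actually uses ATCC 14028, on which dates, and whether she could have encountered it or its waste before falling ill. Ask also about practical classes, household contacts, meals and animals. Stopping at her job title could hide a food source.

Have the full assemblies compared with the reference and related isolates, after excluding contaminating DNA and sequencing controls. Engineered markers would indicate a laboratory origin. Newly acquired natural plasmids or prophages would favour time elsewhere without proving it. Expect to find neither, which leaves both routes open.

Finally, confirm with submitters where and when matching isolates were collected. Food isolates from laboratories that do not use the strain support circulation, although linking her to one requires exposure evidence.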